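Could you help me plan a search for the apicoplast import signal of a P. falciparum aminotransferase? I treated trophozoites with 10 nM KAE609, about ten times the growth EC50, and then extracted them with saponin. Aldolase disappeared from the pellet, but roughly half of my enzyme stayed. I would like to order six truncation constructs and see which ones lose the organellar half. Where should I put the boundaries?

First establish that an organellar half exists. Low doses can release all the aldolase while leaving other cytosolic enzymes behind. Treat synchronized 30–34 h trophozoites in normal-sodium medium with 0, 100 nM and 1 µM KAE609 for 2 h, then add 0.05% saponin from a lot that releases aldolase only after drug treatment. Judge from 1 µM, which apicoplast signals can survive. If your band vanishes while luminal markers remain, cancel the constructs. If it is still declining, add doses, and design truncations only once it levels off above background.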